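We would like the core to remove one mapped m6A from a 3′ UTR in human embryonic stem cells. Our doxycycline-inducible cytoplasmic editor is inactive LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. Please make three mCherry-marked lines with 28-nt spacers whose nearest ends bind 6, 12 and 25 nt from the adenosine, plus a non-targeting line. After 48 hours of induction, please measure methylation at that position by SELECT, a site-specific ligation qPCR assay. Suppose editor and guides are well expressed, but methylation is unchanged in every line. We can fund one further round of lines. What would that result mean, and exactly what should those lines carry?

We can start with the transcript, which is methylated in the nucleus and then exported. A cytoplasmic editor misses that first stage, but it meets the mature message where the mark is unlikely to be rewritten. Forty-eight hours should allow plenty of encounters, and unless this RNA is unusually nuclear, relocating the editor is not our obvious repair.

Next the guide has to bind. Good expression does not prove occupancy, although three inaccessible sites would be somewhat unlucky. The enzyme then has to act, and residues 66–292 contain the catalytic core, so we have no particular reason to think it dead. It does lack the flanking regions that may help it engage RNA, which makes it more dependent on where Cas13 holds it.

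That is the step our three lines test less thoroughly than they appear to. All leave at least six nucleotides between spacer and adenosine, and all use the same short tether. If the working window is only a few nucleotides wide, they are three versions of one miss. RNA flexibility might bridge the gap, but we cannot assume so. When Cas13 binds, its spacer pairs with 28 nucleotides of the transcript, and the catalytic domain is held close to that complex. Does it then meet the paired stretch or the RNA outside? We might expect pairing to protect the adenosine, since ALKBH5 favours single strands, but we do not know where the domain sits or how the duplex opens.

Only trying guides could settle this, and what has been measured for this editor runs against that expectation. It tends to demethylate bases within the spacer's footprint and can fail just 3 nt outside. The mechanism is unexplained and few sites support the rule, so comparing SELECT in covering and existing flanking lines will be our test.

We would read unchanged methylation as probable misplacement of the guides, with the site's editability still open. Keep the editor and make three mCherry-marked lines whose 28-nt spacers all pair across the adenosine, placing it at positions 10, 14 and 19 of the target window. Removal will probably be partial. Because binding alone could affect the readout, add one catalytically dead H204A line with the middle guide, and retain the non-targeting line.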